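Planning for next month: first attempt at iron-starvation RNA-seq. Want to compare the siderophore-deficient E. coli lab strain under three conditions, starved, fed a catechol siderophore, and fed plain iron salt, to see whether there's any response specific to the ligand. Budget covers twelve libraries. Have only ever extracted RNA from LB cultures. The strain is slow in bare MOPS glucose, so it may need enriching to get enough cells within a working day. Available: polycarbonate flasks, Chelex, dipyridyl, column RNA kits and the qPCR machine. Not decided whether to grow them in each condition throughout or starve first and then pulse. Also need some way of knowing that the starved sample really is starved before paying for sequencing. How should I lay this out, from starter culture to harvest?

Starve first, then split and pulse, so growth differences don't swamp the ligand response. Use four independent cultures for three conditions.

Grow starters and main cultures in iron-free MOPS glucose, in acid-washed polycarbonate, giving only the starters 1 µM iron. If growth is too slow, add Chelexed purified amino acids. Casamino acids can contain catechol-like iron carriers that Chelex may leave behind. Whether E. coli uses them is uncertain, but they could compromise both ligand-free conditions.

Wash twice, inoculate at OD600 0.02, and split at about 0.3. Add vehicle, 2 µM iron preloaded onto siderophore, or 2 µM fresh FeCl3. After 10 minutes, harvest into RNAprotect or cold phenol-ethanol, then use lysozyme, columns and DNase.

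Pilot this first. Starved cells should grow faster with added iron and show roughly tenfold or higher RyhB and fepA by qPCR than iron-replete cells. Check that both pulses lower fepA, since unequal iron delivery can mimic ligand specificity. Add dipyridyl (100 to 200 µM) only if starvation fails.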